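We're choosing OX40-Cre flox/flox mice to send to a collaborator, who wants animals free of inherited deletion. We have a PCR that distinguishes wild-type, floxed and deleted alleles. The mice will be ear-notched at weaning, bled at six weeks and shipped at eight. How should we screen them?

Any screen that treats deletion outside lymphoid tissue as inherited assumes that the driver has no other territory. Supposedly exclusive tools often reach populations nobody surveyed. Primers for one diatom genus, for instance, also amplify another in Arctic water, giving a convincing band with the wrong origin. Your misattributed band could make you reject good mice.

OX40-Cre recombines extensively in healthy epidermis and hair follicles. An ear notch should therefore give a substantial deleted band from keratinocytes, plus a floxed band from dermis and cartilage, even without inherited deletion. Sort B cells from the blood and test those, along with Cre-negative littermates. Tell your collaborator that the mice are combined T cell and keratinocyte knockouts, so skin studies need marrow chimeras or T cell transfer into Cre-negative hosts.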